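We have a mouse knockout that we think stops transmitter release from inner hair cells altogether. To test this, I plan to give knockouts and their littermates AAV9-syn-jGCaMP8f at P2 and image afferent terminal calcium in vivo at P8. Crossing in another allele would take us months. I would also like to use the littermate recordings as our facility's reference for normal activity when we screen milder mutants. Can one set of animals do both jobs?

Your injected animals can answer the knockout question, but the reference needs a separate transgenic cohort. Expect viral controls to show perhaps a tenth of the transgenic event rate, with around half their hair cells appearing inactive. Scant indicator in such small structures probably leaves only the stronger transients visible. Complete loss of activity can still stand out, whereas mild defects may not.

Inject both genotypes identically, keep the cochlear duct sealed, and collect equally long movies of at least five minutes. Correct motion, then score ΔF/F0 peaks that rise beyond twice the trace's standard deviation and persist over 200 ms at half maximum. Divide by time and label the rates as lower bounds. Sample several animals per genotype, since one silent field means little.

Build the reference from uninjected Snap25-GCaMP6s pups, which need no cross to your knockout, and breed that reporter into the milder mutants later.

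The size and cause of the viral deficit remain uncertain. Compare your two control groups directly, and confirm that knockout terminals are no dimmer or noisier than those of littermates.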